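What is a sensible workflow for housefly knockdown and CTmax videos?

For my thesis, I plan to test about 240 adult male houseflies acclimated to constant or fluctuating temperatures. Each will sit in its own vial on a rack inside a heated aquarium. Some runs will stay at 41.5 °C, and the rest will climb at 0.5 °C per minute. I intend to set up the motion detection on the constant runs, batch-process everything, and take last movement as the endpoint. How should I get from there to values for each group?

The essential addition is to score some videos yourself from both assays, and to keep the two comparisons separate. For houseflies in submerged vials, automated last movement precedes manual scoring by up to roughly half an hour under constant heat. Carry that threshold onto a ramp, and CTmax comes out higher than manual scoring. If you checked only the constant runs, you would conclude that the software stops early and adjust an already high CTmax upward.

The explanation isn't settled. Weak twitches might be missed, while bubbles, debris or flicker might count as motion after coma. The ramp error might also belong to particular recordings, so a ramp-specific threshold is something to test, with no assurance that it will help.

1. Pool activity into 15-second bins. Subtract the highest signal from motionless flies and turn negative values into zeros. Both biases occur even with this filter.
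2. Manually score some tracked videos from both acclimation groups in each assay.
3. Work out automated minus manual values. For each assay, test whether method matters and whether it interacts with treatment. Group relationships usually survive automation, but not always.
4. Plot movement against temperature for the ramps, and inspect the footage wherever the endpoint comes well after activity collapses. Temperature error is ramp rate times timing error, so just four minutes late costs you 2 °C.
5. On ramps, also record the last crossing of the vial's midline, and state how many flies never cross. This can pick up acclimation effects that last movement misses, though the evidence is modest.
6. Validate crossing too, giving observer and software the same definition, such as the body centre passing the line. Automated crossing has no detectable bias on housefly ramps, but its bias varies with treatment under constant heat.

Until your ramps are checked, regard last-movement CTmax as more likely too high than too low. Afterwards, use the automated endpoint wherever the methods agree. Where they differ consistently, state the offset and compare groups only within that assay. Where the difference depends on treatment, score manually, or revise the pipeline and repeat the comparison before using it.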